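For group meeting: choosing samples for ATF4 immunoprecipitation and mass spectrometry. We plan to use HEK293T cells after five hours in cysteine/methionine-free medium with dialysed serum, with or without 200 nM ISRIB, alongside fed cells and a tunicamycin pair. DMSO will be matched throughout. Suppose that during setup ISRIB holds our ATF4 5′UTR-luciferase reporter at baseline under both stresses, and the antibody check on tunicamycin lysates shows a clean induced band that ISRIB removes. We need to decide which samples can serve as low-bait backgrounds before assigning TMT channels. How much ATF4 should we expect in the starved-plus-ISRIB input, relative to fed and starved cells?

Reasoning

The tunicamycin check supports both antibody specificity and ISRIB activity, while matched DMSO and dialysed serum remove solvent differences and serum amino acids as concerns. What remains untested is whether endogenous ATF4 follows the reporter during this particular starvation.

Tunicamycin induces ATF4 through eIF2α phosphorylation, which inhibits eIF2B and lowers the supply of ternary complex. ISRIB counters that by promoting eIF2B activity. Removing cysteine and methionine can engage the same pathway through GCN2, but methionine is also needed to charge the initiator tRNA within that complex. A shortage could favor ATF4 translation by a route that ISRIB cannot repair. ISRIB also loses effectiveness when eIF2α phosphorylation is very strong.

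The flat reporter argues somewhat against both possibilities, since it should sense the same upstream reading frame control. However, luciferase output also depends on overall protein synthesis, which is restricted when two amino acids are missing. A baseline signal can thus conceal preferential translation. More importantly, a 5′UTR reporter omits the native promoter and the ATF4 protein's degradation signals. ATF4 is normally very short-lived, so increased transcript or slower turnover over five hours could raise its abundance without raising luciferase. Its disappearance under tunicamycin plus ISRIB does not exclude those effects under starvation.

The safer expectation is therefore that starved-plus-ISRIB input will contain ATF4 clearly above fed levels, possibly approaching starvation alone. Confidence is moderate for persistence and low for the exact amount, but even partial persistence would pull down real partners and cause them to be subtracted as background.

Starved-plus-ISRIB should be assigned channels as a bait-containing experimental condition, with fed and tunicamycin-plus-ISRIB samples serving as the low-bait backgrounds. One endogenous ATF4 blot across all five inputs before labeling will establish its actual level.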